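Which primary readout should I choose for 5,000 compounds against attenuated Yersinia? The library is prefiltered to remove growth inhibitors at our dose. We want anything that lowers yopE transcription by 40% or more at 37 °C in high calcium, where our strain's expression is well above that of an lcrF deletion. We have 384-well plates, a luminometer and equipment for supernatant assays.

Best answer: Most people would warn you about antibacterials posing as hits, but your filtering largely covers that.

Seeking modest effects does raise the question of whether a convenient signal could stay maximal while the underlying process weakens. Bees given a concentrated odour can respond fully despite having learnt it poorly, probably because the response has hit a ceiling. Something comparable affects yop reporters used to find secretion inhibitors in low calcium: feedback apparently needs about a 70% block, so 30–50% can go unseen.

That problem requires feedback to stand between the thing you want and the thing you measure. In high calcium, secretion feedback is off, and your target is transcription itself.

Use an ordinary yopE promoter luciferase screen. Include vehicle and lcrF deletion wells, normalise to cell density, and take reproducible 40% decreases into your usual counterscreen with an unrelated promoter.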